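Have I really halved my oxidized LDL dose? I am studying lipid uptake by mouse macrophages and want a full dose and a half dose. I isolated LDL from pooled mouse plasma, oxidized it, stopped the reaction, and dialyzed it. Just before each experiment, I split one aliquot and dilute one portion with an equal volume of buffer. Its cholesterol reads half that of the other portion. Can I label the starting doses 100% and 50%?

Most people would go by the dilution factor and confirm it with cholesterol or protein, and here that is correct.

Cholesterol becomes a poor guide when the treatment also changes how oxidized each particle is. That can happen when you block lipoprotein secretion in a living mouse, because the animal goes on oxidizing whatever LDL is left. The oxidized total is approximately the amount of LDL times its oxidation per unit, so a twofold rise in the second term can erase a halving of the first. In that setting, you need a direct measurement of oxidized LDL per volume of plasma.

Your two doses, however, come from one aliquot split just before use. The particles share the same history, and adding buffer changes only how many there are per mL. Relative oxidation per particle is 1, giving 0.5 × 1 = 0.5.

Go ahead with your labels. Mix gently, add equal volumes to the wells, and report the protein concentrations. Keep your usual buffer and native LDL controls.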